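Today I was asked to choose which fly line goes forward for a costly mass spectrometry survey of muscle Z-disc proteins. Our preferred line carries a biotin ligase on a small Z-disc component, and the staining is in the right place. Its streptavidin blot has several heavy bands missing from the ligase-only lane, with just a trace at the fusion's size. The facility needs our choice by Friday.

Rejecting this line for weak self-labeling would probably waste a working construct. Readiness to accept biotin can matter more than closeness, even with the enzyme attached. Correct localization and specific labeling of other proteins are what I need, so I will confirm intact fusion by antibody and send it.

The survey could miss real neighbors for the same reason. I will make any important absentee a bait itself. If it labels our component strongly but itself weakly, I will count it as nearby and probably a poor substrate.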